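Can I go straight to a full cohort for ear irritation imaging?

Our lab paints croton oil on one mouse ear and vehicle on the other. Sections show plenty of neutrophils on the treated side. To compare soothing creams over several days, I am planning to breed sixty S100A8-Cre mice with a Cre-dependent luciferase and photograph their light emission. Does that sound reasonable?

Run a small live pilot first, with LysM-Cre included. Exposed skin glows in untreated S100A8-Cre reporters, so even plentiful neutrophils might add little visible contrast. LysM is less specific but appears better for inflamed eyes. That evidence is thin and may not transfer to ears.

Background changes between imaging days, so calculate (treated ear flux − vehicle ear flux) / head fur flux each time. Breed whichever line clearly separates irritated mice from baseline and vehicle-only controls and agrees with flow cytometry over time.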